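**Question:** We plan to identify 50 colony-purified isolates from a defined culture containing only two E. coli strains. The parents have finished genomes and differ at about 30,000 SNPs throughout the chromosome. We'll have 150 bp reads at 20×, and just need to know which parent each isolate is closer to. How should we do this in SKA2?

**Best answer:** Mixed samples would be the usual worry, but colony purification deals with that.

Your shallow data will meet a fixed evidence threshold, which tends to remove real but weak signals. At 20×, SKA2's default minimum k-mer count of 5 can hide most SNPs, so anyone measuring small distances should choose it with `ska cov`.

To mislead you, though, that loss would have to change which parent is nearer. Dropped sites become missing data, and don't switch alleles. Even losing two-thirds leaves about 10,000 differences from the wrong parent, against almost none from the right one.

Run `ska build` with default filters on the isolates and both parents, then `ska distance`, and assign each isolate to the closer parent.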